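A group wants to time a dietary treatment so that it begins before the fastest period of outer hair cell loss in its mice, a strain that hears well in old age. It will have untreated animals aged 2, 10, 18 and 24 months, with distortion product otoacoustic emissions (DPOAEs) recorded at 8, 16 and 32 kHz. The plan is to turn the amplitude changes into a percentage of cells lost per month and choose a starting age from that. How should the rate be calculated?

A loss rate is a difference in cell number divided by time, so start by asking whether amplitude supplies cell number.

An emission is the combined activity of a stretch of cochlea. One combined value cannot fix the number of cells at a particular place, and subtracting two such values cannot fix the number lost. In aging mice that retain hearing while losing cells slowly from the apex, amplitudes can stay close to youthful with about half to three quarters of the local outer hair cells absent, for reasons not yet known. The gap may differ in this strain, but a rate based on amplitude could be near zero during substantial loss, and treatment would start too late.

The numbers must therefore come from counts. Fix the recorded cochleae at all four ages and label them with anti-myosin VI (5 μg/mL) and phalloidin (4 units/mL). Loss varies with position, so sample 0.4, 1.0, 2.0 and 4.3 mm from the apex, nominally 4, 8, 16 and 32 kHz. Count inner and outer hair cells separately over 100 μm at each.

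Let N(x, t) be the mean outer hair cell count at place x and age t in months. Starting numbers depend on strain, so use this strain's own young animals:

S(x, t) = 100 × N(x, t) / N(x, 2).

The average rate between an earlier age a and a later age b, in percentage points per month, follows:

R(x) = [S(x, a) − S(x, b)] / (b − a).

Counting is terminal, so this rate compares groups of animals. Calculate it separately for each place, since averaging in a healthy base would dilute apical loss. Compare S with amplitude change at each recorded frequency, and retain low values even where emissions are steady. The counts describe presence, so keep the recordings as a separate functional outcome.

Start the diet before the interval with the largest counted rate at the place to be protected, and judge cell protection by counts too.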